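The protein ATG2A holds two membranes together while lipids pass between them. When a mutant called transfer-deficient fails to rescue cells, you'll want to say that transfer is essential. But some of these mutants reportedly hold the membranes poorly too, so the failure could reflect either job.

Now take Rev, a viral protein that carries RNA out of the nucleus. A substitution chosen to keep its copies apart also keeps it from accumulating there. Export collapses, and self-association looks more necessary than it is. In both cases, we break two things and count one.

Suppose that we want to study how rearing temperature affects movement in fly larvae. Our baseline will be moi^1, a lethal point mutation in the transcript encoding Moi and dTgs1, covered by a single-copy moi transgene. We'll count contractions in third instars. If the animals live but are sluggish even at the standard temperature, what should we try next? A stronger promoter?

Notice that this proposal assigns the entire defect to one of two connected functions. Whenever functions rely on the same physical object, a change to that object can reach both. Earlier the object was a protein, and here it's an RNA. Moi stands where transfer and self-association stood, while dTgs1 is our tethering or localization.

Analogy only tells us where to look. It happens that moi^1 roughly halves dTgs1, perhaps through message stability or translation. So we'd be chasing more Moi while a depressed baseline hid the damage done by temperature.

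Because these are separate proteins, we can simply supply both. Use the tubulin-driven genomic fragment with both coding sequences intact. Run replicated blots on controls, mutants and both rescues, dividing dTgs1 by its loading control and then by the control animals' ratio. Look for a deficit that persists with moi alone and disappears with both genes, and then check contractions against background-matched wild type.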